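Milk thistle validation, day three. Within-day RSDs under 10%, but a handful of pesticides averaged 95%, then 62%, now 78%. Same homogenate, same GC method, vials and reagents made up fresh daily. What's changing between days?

My best bet is the GC inlet. Oily milk thistle extracts change its activity, shifting the response of susceptible pesticides relative to the calibrants. Reinject all three days' extracts, if kept frozen, in one sequence against fresh matrix-matched standards.

- If they now agree, it is the measurement. Change the liner, trim the column, prime with matrix, and use matrix-matched calibration with analyte protectants. If the affected compounds share a stock mix, check its daily dilution.
- If the differences persist, it is the preparation. For lipophilic compounds, standardise freeze-out time and temperature, and decant cold. For base-sensitive ones, time the PSA contact and acidify immediately. Keep soaking and spike standing times constant too.

Without stored extracts, compare spikes before extraction and after cleanup tomorrow. If both read low, suspect the measurement.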